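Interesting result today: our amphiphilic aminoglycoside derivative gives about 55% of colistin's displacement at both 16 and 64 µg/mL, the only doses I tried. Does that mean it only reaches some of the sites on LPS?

It might, but two doses can't establish that. Equal readings over a fourfold range suggest a plateau, though they could also sit on either side of a peak. Even a real plateau measures probe signal, which needn't track the fraction of sites occupied.

With an amphiphile, I'd first suspect that the compound is capping the signal, either by quenching released probe or by forming aggregates that hold on to it. Monocationic surfactants can even turn the curve downward, probably by forming mixed micelles with LPS, though your polycation may behave differently. Self-association or precipitation could also stop the free concentration from rising. Restricted access is plausible too, as is binding alongside the probe without fully displacing it.

Next time, run twofold dilutions from 0.25 to 128 µg/mL alongside a full colistin curve, so you know your 100% is saturating. Include the same series with probe but no LPS, and check the top wells for cloudiness, though both checks can miss quenching in mixed micelles. Then add saturating colistin to the wells on the plateau.

If the LPS-free signal changes, you have direct interference and should use the doses below it. If your curve turns downward, or colistin can't lift the signal to its usual maximum, suspect quenching or trapped probe and use only the rising portion. If the plateau holds, colistin restores the maximum and the controls are clean, your compound probably leaves some probe bound, which fits your idea, although proving it would take a stoichiometry measurement such as calorimetry.

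For now, call it apparent partial displacement. That doesn't imply weak binding, since the midpoint could lie well below 16 µg/mL.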